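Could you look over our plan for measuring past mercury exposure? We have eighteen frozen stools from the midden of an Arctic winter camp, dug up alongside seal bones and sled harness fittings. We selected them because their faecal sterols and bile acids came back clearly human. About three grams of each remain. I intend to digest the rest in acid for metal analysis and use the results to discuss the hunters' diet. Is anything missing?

Yes. Save material for host DNA before anything goes into acid. Those harness fittings suggest dogs, and stools that look human by their lipids can turn out to be dominated by dog DNA. If the team was fed seal offal, you could assign its mercury to the hunters. Little is known about how often the two tests disagree, so run all eighteen, whatever their appearance.

First, cut about 0.25 g from the centre of each. Set up blanks, midden sediment and, if available, securely identified human and dog stools alongside them.

Second, give the samples 15 minutes of bead beating and an overnight proteinase K digestion at 35°C. Spin them in binding buffer at 4°C until clear, allowing 6–24 hours to remove inhibitors, and finish with silica purification.

Third, make shotgun libraries and aim for 2–4 million reads apiece. Keep reads of 24 bases or longer, remove duplicates, and classify by lowest common ancestor. Use a wide database covering humans, dogs, livestock and local prey.

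Fourth, calculate D/(D+H), where D is the dog count and H the human count, and publish both counts too. Judge the fraction against your controls, since there is no validated dividing line.

Fifth, confirm that each host's fragments are short and carry C-to-T changes at their ends. Ask whether dog DNA could have seeped in later or come from a meal of dog meat. The gut bacteria can help you decide.

Base your exposure estimate on stools for which authenticated DNA and lipids both indicate a person. List those dominated by dog DNA separately as possibly canine, with the conflict stated. Any without usable DNA have a human-like lipid profile but an unconfirmed producer.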